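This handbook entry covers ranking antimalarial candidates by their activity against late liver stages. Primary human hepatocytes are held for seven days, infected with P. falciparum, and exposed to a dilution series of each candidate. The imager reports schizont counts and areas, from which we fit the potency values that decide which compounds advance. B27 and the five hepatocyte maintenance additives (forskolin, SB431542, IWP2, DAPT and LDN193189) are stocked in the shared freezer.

1. Settle the medium before dosing, because sparse, stunted control schizonts make potency rankings unreliable.
2. Do not default to all five additives. Together they maintain hepatocytes but support schizonts poorly, although IWP2, SB431542 and DAPT each help alone.
3. Test additives separately in serum-free Williams' E plus B27. Choose by schizont count and area, since host differentiation predicts neither.
4. Accept a combination only if it outperforms both that base and its strongest ingredient with matched cells and sporozoites, because individual benefits can vanish on mixing.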